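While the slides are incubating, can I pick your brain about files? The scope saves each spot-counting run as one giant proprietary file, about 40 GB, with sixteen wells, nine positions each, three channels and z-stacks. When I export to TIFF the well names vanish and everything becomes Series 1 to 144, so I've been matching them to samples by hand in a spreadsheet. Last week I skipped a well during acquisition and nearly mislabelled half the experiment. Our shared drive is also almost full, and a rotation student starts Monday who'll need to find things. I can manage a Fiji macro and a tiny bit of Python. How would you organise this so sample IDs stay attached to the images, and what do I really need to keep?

Identify wells by stage coordinates, which Bio-Formats can usually read from the original, so a skipped well shifts nothing. Have a Fiji macro open each series, look up its well in a CSV plate map, and save a compressed OME-TIFF named with run, well, sample and position. Make it flag wells without nine positions, and test it on last week's run. If coordinates are missing, acquire one named file per well.

Give each run a dated folder containing the plate map, maximum projections, counts and analysis macro. Keep those on the shared drive, and move originals to archive storage with a second verified copy. Full TIFF stacks can then go, since you can regenerate them.

Before Monday, write a short README and a run index, and make the originals read-only.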